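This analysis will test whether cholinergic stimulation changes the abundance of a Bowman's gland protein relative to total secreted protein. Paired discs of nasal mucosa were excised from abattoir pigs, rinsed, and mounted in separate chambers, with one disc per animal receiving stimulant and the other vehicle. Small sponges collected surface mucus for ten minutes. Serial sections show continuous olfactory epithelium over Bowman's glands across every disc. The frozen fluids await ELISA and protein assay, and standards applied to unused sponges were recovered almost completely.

The sponge fluids will be analyzed as olfactory secretions. Their origin would be in doubt in an intact human nose, where olfactory mucosa is patchy and a cleft sponge probably gathers mostly respiratory mucus despite careful placement. A small head-down lavage is the better default there. These discs, however, are isolated and olfactory from edge to edge, so there is no respiratory surface to sample. The standard paired analysis applies.

1. Samples will be coded to conceal treatment and thawed on ice. Both samples from an animal will share a plate, so that plate differences do not enter the comparison.
2. Total protein will be measured in duplicate against a standard curve, with fluid from a buffer-soaked sponge as the blank.
3. A dilution series of pooled fluid will establish the working range of the ELISA. Each sample will then be assayed in duplicate, and any reading outside that range will be repeated at a suitable dilution.
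4. Both concentrations will be corrected for assay dilution. Target in µg/mL divided by total protein in mg/mL will give the endpoint in ng/µg.
5. For each pig, the log of the vehicle endpoint will be subtracted from the log of the stimulated endpoint. The animal is the unit of replication.
6. These differences will be plotted and assessed with a two-sided t test against zero. Their mean and its 95% confidence interval will be back-transformed to a fold change.
7. Target and total protein concentrations will also be reported separately, since stimulation could raise both while leaving their ratio unchanged.
8. Pairs will be excluded only for torn tissue, a leaking chamber, or insufficient fluid, with each decision recorded before the code is broken.

Conclusions will apply to the composition of mucus secreted by excised pig olfactory mucosa under these chamber conditions.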